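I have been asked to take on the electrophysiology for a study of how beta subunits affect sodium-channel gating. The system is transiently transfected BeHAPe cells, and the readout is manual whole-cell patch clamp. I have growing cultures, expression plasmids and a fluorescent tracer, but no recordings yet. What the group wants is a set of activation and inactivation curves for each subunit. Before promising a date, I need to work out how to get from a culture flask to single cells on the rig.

My HEK293 habits would work against me. Fresh medium and trituration both make this line bleb, which can ruin sealing even with beta subunits restored.

So the medium sets my start date. Today I will seed a flask in IMDM with 10% serum. One week after confluence, I will filter its medium at 0.22 µm and keep it at 4°C.

Shear is my other priority. A day after transfection, I will lift with Versene, wash and resuspend in the conditioned medium, and go straight through a 10 µm nylon mesh. Its pores are about one cell wide, so I should hardly need to pipette. I will seed several 35 mm plastic dishes thinly, still in conditioned medium.

Recording comes 12–16 hours later. Each dish gives me roughly 30 minutes in bath solution, so I will take them singly and pick smooth cells.

This is only a partial remedy, based on one laboratory's qualitative experience. I will count usable seals in a pilot session before committing to a deadline.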